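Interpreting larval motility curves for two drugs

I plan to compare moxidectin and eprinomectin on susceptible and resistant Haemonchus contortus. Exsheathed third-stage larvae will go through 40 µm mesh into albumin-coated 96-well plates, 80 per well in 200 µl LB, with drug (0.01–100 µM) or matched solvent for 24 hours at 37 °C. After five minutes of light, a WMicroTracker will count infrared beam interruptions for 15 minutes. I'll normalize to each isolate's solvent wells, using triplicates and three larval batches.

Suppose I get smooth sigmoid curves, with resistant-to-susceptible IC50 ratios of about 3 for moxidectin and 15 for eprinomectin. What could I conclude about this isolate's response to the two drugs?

Each ratio compares the same drug between isolates under identical conditions, so it measures loss of sensitivity independently of that drug's intrinsic potency.

The counts need not be perfectly proportional to the number of moving larvae. If crowding saturated the beams, early inhibition would be hidden and IC50s would read high. However, 80 larvae, each under a millimetre long, are a modest load for a well, and both isolates share that density. Any compression would shift their IC50s in the same direction and largely cancel in the ratio. Both drugs are also tested on the same two isolates, so creating a fivefold gap between ratios would take severe saturation together with very different curve slopes. That is not a plausible explanation here.

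With ratios consistent across your three batches, you can conclude that this isolate is markedly resistant to eprinomectin and only modestly less sensitive to moxidectin in the larval motility assay. The shift is about five times larger for eprinomectin, consistent with partial cross-resistance in which moxidectin retains more of its potency.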